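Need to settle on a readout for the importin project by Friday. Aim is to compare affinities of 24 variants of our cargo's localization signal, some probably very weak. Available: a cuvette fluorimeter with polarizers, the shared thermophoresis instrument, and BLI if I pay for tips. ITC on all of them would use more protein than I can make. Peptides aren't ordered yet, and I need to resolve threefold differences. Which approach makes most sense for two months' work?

I'll use competition anisotropy on the cuvette fluorimeter, with one labeled reference peptide and 24 unlabeled variants. That keeps the peptides cheap, avoids dye effects on individual variants and reaches weak affinities by raising peptide rather than protein. Threefold differences should be comfortably resolvable.

The tracer needn't be our own signal, which could bind weakly enough to waste protein or lose solubility when labeled. Unless wild type is known to bind tightly and tolerate a dye, I'll label an established tight, soluble binder of the same site, such as the SV40 signal for importin alpha's major site, keeping boundaries known to bind.

On Friday I'll order that fluorescein-labeled tracer, unlabeled wild type and a binding-dead control, followed by the variants once the pilot works. A few milligrams each at 95% purity should do, with matching ends on the competitors. I'll include a terminal tryptophan or tyrosine on all of them if needed for absorbance measurements, since concentration errors pass straight into the affinities. If this is importin alpha, I'll use the construct lacking the autoinhibitory IBB domain.

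First I'll check that the tracer dissolves, then titrate importin into 10 to 20 nM tracer in 20 mM HEPES at pH 7.4, 150 mM NaCl, 1 mM DTT and 0.01% Tween 20, at a fixed temperature. Ideally the tracer's Kd will be below a few hundred nanomolar. Then I'll choose enough protein to bind 50 to 70% of the tracer and add each competitor in about twelve steps, up to several hundred micromolar. Wild type goes first and must bring the anisotropy down toward the free-tracer value, showing that the two compete. Making the pH-adjusted competitor stock in the same protein and tracer mixture avoids dilution, and a small-volume cuvette saves material.

At about an hour per curve, triplicates should take three to four weeks, leaving time for synthesis and setup. I'll run wild type daily, watch total intensity and fit an exact competition model, because the simple IC50 conversion is unreliable here. Variants that barely compete get a lower limit on Kd. Importin alpha has two sites, so a variant favoring the other one could look deceptively weak.

Thermophoresis with the same tracer is my fallback if the anisotropy window is poor or protein runs short. BLI isn't worth the tips for weak, fast-dissociating peptides, and I'll save ITC for checking wild type and two variants.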